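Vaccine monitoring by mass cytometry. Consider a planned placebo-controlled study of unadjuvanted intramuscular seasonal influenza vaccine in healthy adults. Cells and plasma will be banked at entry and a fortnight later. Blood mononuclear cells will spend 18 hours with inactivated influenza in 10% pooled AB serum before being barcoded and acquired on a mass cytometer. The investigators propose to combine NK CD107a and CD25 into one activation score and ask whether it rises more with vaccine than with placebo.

What a cytometer can detect is settled in the culture well. Pooled adult serum supports influenza-induced CD107a and CD25 in both arms from entry onward. While the serum is held constant, vaccination adds little to the first marker and nothing to the second, so the proposed score can make vaccine resemble placebo.

The cellular endpoint should be IFN-γ, analyzed on its own. Keep one serum lot, add monensin and brefeldin A for the last three hours, and subtract antigen-free values. Compare the mean change between arms within each cytomegalovirus stratum. The increase is concentrated in seronegative participants, and many individuals lack it.

Antibody effects need a second culture. Divide baseline cells between entry and fortnight plasma, stimulate for six hours with split antigen, and measure CD107a, keeping each arm separate.

Because outcomes vary from one laboratory to another, rehearse both cultures with several donors, including serum depleted of IgG with protein G and checked by anti-influenza ELISA. When depletion reduces CD107a and CD25 but preserves IFN-γ, proceed with the two endpoints in place of the combined score.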